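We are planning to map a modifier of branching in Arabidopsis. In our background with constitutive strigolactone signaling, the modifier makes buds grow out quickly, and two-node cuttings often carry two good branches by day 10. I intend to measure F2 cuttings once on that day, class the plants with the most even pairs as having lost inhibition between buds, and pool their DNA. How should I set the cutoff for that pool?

Hold off on a cutoff until you know how those pairs form. Even within ten days, a leading branch can arrest and its inhibited partner can draw level. Your pool could then contain strong competitors, and you might map early arrest instead.

Measure both parents' buds daily and trace upper against lower length for every cutting. Growth along the diagonal supports weak inhibition, whereas a run along one axis followed by a sharp turn reveals a handover. If handovers occur, track the F2 daily too, and pool by simultaneous growth. Otherwise, final lengths will serve.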